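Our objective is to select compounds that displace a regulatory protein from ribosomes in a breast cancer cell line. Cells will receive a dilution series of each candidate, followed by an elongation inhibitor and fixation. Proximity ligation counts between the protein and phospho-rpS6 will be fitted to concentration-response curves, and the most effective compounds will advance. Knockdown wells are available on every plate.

Before fitting curves, we will verify that the elongation inhibitor does not itself remove the signal and mask displacement. Emetine or hour-long cycloheximide at 200 µg/ml can do so, accompanied by the initiation-arrest marker phospho-eIF2α. Our default will be cycloheximide at 100 µg/ml for 15 minutes at 37 °C, with immediate fixation. Because its support comes from just one protein, candidate-free wells must give (inhibitor − knockdown)/(vehicle − knockdown) of approximately one, and blots must show an unchanged phosphorylated fraction of eIF2α. Should either fail, we will soften or eliminate the pretreatment before screening.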